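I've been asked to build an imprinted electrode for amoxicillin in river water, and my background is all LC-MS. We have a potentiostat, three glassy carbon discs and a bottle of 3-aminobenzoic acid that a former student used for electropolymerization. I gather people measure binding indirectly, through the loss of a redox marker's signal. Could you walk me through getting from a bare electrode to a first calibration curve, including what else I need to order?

Order an Ag/AgCl reference, platinum counter, 0.05 µm alumina and pads, potassium ferricyanide and ferrocyanide, KCl, phosphate buffer, amoxicillin and, if yours is discoloured, fresh monomer.

Polish and rinse the discs, and record their bare differential pulse peaks in 5 mM ferri/ferrocyanide with 0.1 M KCl. As a starting recipe, run ten cycles from 0 to +1.2 V at 50 mV/s in 5 mM monomer and 1 mM amoxicillin at pH 7. Coat one control without amoxicillin. Extract in methanol/acetic acid (9:1) until the peak stabilizes. It should rise but stay clearly below bare, since binding only shows if the extracted film still hinders the marker. Neutral ferrocenemethanol may miss binding on a thin anionic film, so try it only if ferricyanide stays fully blocked, and check its response against the control.

Once buffer blanks are steady, incubate for ten minutes per fresh standard (10 nM to 10 µM), rinse and measure. Plot percentage suppression against log concentration. River levels will probably need solid-phase extraction, so validate by LC-MS.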